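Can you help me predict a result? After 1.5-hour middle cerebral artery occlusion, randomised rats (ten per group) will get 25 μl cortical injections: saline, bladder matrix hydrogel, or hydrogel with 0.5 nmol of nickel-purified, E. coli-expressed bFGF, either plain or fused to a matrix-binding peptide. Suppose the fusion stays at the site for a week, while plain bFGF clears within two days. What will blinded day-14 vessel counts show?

bFGF drives endothelial proliferation and sprouting, and building vessels takes days of continued stimulation. Angiogenesis around an infarct gathers pace over roughly the first week, so protein that clears within two days misses much of the responsive period, while the anchored version covers it.

The peptide could reduce bFGF's potency, but the loss would have to be enormous to cancel that advantage. A dose of 0.5 nmol in 25 μl is 20 μM, and bFGF acts at subnanomolar concentrations. Even with heavy dilution and most of the protein bound to matrix, a severalfold weaker fusion should still stimulate nearby vessels, and bFGF generally tolerates short terminal additions.

Expect the highest day-14 vessel counts near the injection site with the fusion hydrogel, followed by plain bFGF hydrogel, then hydrogel alone, with saline lowest. Vessels formed during the first week can persist after the factor has gone. The fusion's advantage should be the clearest, while the smaller steps among the other groups may not be resolved with ten rats each.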